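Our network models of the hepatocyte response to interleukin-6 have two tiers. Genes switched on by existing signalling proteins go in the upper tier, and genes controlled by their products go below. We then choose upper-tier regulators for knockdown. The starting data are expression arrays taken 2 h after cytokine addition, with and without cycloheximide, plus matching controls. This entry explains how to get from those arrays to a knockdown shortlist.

1. **Leave genes resistant at 2 h unplaced.** Lower-tier transcripts can recover from early suppression by then, even when cycloheximide alone barely raises them. Promoting them could put a target above its regulator.
2. **Add earlier samples.** Find onsets with a 0.5, 1, 2 and 4 h cytokine series. Run untreated (U), cytokine (S), drug (C) and combined (B) cultures at onset and later, since dependence shows best before recovery.
3. **Score each significant induction.** Unlog the intensities, because the formula needs linear values, and take 1 − (B − U)/(S − U). Flag assignments that change when B − C replaces B − U, as these depend on the drug's own effect.
4. **Let early inhibition decide the tier.** Scores always below 0.2 go on top. Early scores of 0.2–0.8 go provisionally below, since only part of the response may need new protein. Scores above 0.8 without a drug-only effect go firmly below.
5. **Review curves before ordering siRNAs.** These conventions rest on narrow evidence from another cell type. Shortlist regulators that show no early suppression.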